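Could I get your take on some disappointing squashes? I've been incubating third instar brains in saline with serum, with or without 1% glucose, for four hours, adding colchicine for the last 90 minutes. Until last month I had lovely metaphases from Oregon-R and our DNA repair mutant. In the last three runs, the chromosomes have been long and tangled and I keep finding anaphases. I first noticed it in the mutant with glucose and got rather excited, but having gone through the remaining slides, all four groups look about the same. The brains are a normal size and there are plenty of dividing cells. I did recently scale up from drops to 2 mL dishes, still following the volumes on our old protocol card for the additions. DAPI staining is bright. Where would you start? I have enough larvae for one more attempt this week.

I'd start with the colchicine dose. If you're adding the volume meant for a drop to 2 mL, you're probably underdosing tenfold or more. Long chromosomes and anaphases in all four groups fit failed arrest, so these slides don't point to a glucose effect.

For this week's attempt:

1. Recalculate every addition. The usual final colchicine concentration is 10 µM, which is 20 µL of 1 mM stock (0.4 mg/mL) in 2 mL. You also need 20 mg of glucose for 1%, and 200 µL of serum if you use 10%.
2. Make fresh colchicine and keep it dark, since degraded stock is the next suspect, particularly if the card's volumes turn out to be right.
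3. Swirl it in thoroughly and check that the brains are submerged, because dishes mix less readily than drops.
4. Before committing the mutants, give two or three Oregon-R brains 90 minutes at the corrected dose and squash them. You should see compact chromosomes and essentially no anaphases.

If that pilot works, run all four groups with your usual timing, as longer arrest mainly overcondenses the chromosomes. If anaphases persist, go back to drops with colchicine borrowed from another lab.

I'd leave the last three runs out of your analysis, since the glucose may have been too dilute as well. Rewrite the card with final concentrations while you're at it.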